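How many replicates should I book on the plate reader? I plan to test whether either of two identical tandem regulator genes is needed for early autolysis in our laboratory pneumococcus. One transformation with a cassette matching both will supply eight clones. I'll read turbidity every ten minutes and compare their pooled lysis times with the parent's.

Pooling treats two possible mutants as one group of unknown composition. Replication sharpens that group's average, but can't reveal anything about a member that is absent. Your eight may even be siblings. If all retain the copy responsible for early lysis, you will get a precise zero and wrongly dismiss both.

Even independent knockouts can fall overwhelmingly in one of two identical copies, leaving the influential one untouched. How often this happens, and why, is unknown.

Hold the booking until you have mapped twelve clones from separate transformations. Amplify from beyond the insertion to outside the duplication for copy one, and to the junction for copy two, confirming that both remain. Then run, say, three clones per class on three days, analysing the classes separately. If a class is empty, report it as untested and use its wells to compare reporters for the two copies' upstream regions.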